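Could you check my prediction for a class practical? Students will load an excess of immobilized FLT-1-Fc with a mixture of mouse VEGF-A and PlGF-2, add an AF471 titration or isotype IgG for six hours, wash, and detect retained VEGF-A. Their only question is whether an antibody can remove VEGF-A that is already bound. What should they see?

You have one antibody acting on a receptor with two kinds of cargo, and release of one never guarantees release of the other. Indeed, although the sites overlap, AF471 may well leave your PlGF-2 where it is. Anyone using its release to judge how much had been bound would underestimate it, and would need to test its displacement first.

Your students infer nothing about PlGF-2, however. They measure VEGF-A directly on the plate, and a drop answers their question whether the other ligand stays or goes.

Expect less retained VEGF-A at effective AF471 doses than with isotype. Go ahead as planned, and have them subtract background and plot 1 − (antibody signal / isotype signal) against dose.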